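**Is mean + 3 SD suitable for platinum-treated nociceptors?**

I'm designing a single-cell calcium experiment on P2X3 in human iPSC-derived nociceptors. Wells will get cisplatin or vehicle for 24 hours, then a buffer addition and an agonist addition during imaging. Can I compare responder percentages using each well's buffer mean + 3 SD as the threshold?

Yes. That threshold runs into trouble when neurons really respond to buffer, as some do in one iPSC line after 24 hours of 20 µM oxaliplatin. It then rises and excludes any weaker agonist responses, which is the reason for capping it.

You are using cisplatin, which does not reproduce that effect. P2X3 responses do fall after cisplatin, so a lower count would not by itself point to faulty scoring. Calculate each well's buffer mean + 3 SD, count the agonist responses above it, and compare the percentages as planned.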